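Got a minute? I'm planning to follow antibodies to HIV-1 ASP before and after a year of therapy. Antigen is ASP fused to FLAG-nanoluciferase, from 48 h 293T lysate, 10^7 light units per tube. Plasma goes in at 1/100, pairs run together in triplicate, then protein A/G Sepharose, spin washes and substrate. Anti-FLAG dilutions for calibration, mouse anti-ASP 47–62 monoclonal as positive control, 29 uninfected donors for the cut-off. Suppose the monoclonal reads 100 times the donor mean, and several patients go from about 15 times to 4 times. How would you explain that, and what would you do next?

Let's start with what puts light on the beads. If the nanoluciferase fusion simply stuck to Sepharose, it would do so in the donor tubes too, so it is already in our background. Could the monoclonal recognize the tag? We would need an antibody against a defined ASP peptide to cross-react strongly with an unrelated protein, which is unlikely. Neither mechanism explains why a patient's signal falls between samples run together.

A more relevant concern is that untreated HIV raises total IgG and polyreactivity, and both subside with therapy. Uninfected donors don't model that. But total IgG typically changes by roughly twofold or less, whereas we start at 15 times background, and the excess over background falls from 14 to 3, nearly fivefold. Bulk IgG could contribute but is too small an explanation, and polyreactivity would have to be unusually strong to supply the rest.

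So our likeliest reading is that these patients have antibodies to ASP, which wane as therapy reduces antigen production. That supports ASP expression during infection. The remaining signal needn't mean continuing expression, because antibody responses outlast antigen, and whether fourfold is still positive depends on our donor cut-off.

Next, we would titrate the paired plasmas within the linear range of the anti-FLAG curve, and compare the declines with viral load, total IgG and antibodies to an unrelated antigen such as tetanus toxoid. We would then map the response with ASP truncations, including FLAG-nanoluciferase alone to confirm specificity.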